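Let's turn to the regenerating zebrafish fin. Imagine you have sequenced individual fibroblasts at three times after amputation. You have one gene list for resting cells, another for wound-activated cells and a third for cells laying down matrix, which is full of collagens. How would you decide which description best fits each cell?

Your default should be Adjusted Neighborhood Scoring. Ordinary scoring takes controls from coarse bins, so an abundant collagen may face much weaker genes. Its list gets a head start in every cell, potentially swallowing related states.

Instead, pool the time points and line genes up by mean log-normalized expression. Discard markers among the highest 50. Set each list's genes aside and find, for each marker, the 100 consecutive genes best matching its mean. Within each cell, subtract their average, then average across markers. Now the scores share a baseline, and you can choose the highest.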